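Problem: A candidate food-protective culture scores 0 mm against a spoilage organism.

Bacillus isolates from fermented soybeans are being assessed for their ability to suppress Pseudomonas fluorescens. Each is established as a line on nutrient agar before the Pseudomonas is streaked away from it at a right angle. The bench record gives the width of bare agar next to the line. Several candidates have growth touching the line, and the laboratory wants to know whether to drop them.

Possible causes: The candidate may be inactive on this medium, or inhibition may lie beyond the point where measurement stopped. An indicator can flourish next to a producer and fail farther away. This is known from limited work on Streptomyces, and its frequency with Bacillus is unknown, so check your own plates.

Check: Examine the complete streak beside a Bacillus-free control. If controls are missing or a loop was used, repeat by swabbing a 0.5 McFarland suspension evenly across test and replicate control plates of the same medium and age. Controls must grow uniformly. Locate every bare stretch and every stretch thinner than the controls' normal range. Subtract each starting distance from its ending distance, and add up bare and thin lengths separately.

Action: If growth worsens away from the Bacillus, keep the candidate and retest with a fresh suspension, swabbing toward the line. A shortage of inoculum moves with the stroke, whereas inhibition should reappear in roughly the same place. Record no activity under these conditions only when growth is normal along the whole streak.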